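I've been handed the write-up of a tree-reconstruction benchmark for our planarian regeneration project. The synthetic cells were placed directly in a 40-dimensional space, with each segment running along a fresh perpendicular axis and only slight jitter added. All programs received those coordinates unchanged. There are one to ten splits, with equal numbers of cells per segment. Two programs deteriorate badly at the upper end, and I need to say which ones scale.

Normally I'd rank by accuracy at each size, and the weakness there is that the test data can degrade too. When branch directions are unconstrained, as with Splatter paths, larger trees bring distant segments into contact and penalize programs unevenly.

Could that happen here? Every segment has its own perpendicular axis, and nothing was projected down afterwards. Unconnected segments therefore stay apart however many splits there are, so accidental contact can't explain the drop. I'll do the ordinary ranking across all ten sizes and write that those two scale poorly on this benchmark.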